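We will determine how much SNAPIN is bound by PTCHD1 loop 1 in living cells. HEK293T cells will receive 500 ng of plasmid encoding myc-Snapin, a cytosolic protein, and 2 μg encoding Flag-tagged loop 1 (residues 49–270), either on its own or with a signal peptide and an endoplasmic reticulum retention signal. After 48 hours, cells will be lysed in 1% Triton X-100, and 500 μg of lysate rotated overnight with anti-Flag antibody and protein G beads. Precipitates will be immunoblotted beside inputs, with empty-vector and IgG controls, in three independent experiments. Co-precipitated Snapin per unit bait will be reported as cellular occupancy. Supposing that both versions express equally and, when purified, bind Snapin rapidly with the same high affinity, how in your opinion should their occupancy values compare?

The two baits differ in their access to Snapin while the cells are intact. Loop 1 alone should remain in the cytosol, where it can bind. The version with a signal peptide and retention signal should sit in the endoplasmic reticulum lumen, separated from Snapin by a membrane, so its true occupancy should be near zero.

Triton X-100 removes that barrier. Both baits then spend the night with overexpressed Snapin, and rapid, high-affinity binding allows ample time for new complexes to form. Even if the original cytosolic complexes persist, free Snapin can load the released luminal bait. Only near-complete depletion of Snapin or a binding defect would prevent this, and neither is indicated. Glycosylation might alter binding, but equal affinity is stipulated.

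Normalizing to bait does not cancel the error, because binding after lysis contributes far more to the luminal sample. Empty-vector and IgG controls will look clean, since the binding is specific.

The two values should therefore be about equal, despite very different occupancy in living cells. They will measure binding in the lysate and should not be reported as cellular occupancy. Mixing lysates from cells expressing each protein separately would expose the effect. Crosslinking and quenching before lysis, or live-cell FRET, would better test association within cells.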